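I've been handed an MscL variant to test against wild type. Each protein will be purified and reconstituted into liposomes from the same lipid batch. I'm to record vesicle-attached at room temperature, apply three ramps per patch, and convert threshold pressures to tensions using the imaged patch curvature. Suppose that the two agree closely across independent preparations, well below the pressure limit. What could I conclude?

Differences in patch size would be the obvious concern, but calculating tension from curvature accounts for them.

What gives me pause is finding equality after just a few pulls on an attached membrane. Two sensors can seem equivalent when a common scaffold initially carries the load. That is probably why early, partial responses in neurons can hide an MscL mutation that becomes evident in later, full ones.

This requires some cellular structure to resist the stretch, however, and my vesicles consist of lipid and purified channel. There is no cytoskeleton, or any other part of a cell, to loosen.

I could therefore take the agreement at face value: in this lipid, the variant's opening threshold matches wild type's within my precision. I'll use the three ramps and report the difference with its confidence interval.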